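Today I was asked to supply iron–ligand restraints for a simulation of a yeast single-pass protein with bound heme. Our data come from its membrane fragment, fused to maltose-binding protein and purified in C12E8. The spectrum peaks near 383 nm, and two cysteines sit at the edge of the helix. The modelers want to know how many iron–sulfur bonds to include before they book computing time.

I should compare detergents before sending any restraints. C12E8 might have dislodged a cysteine without freeing heme, and the simulation would inherit my undercount. I will divide one membrane batch between our current protocol and fresh Triton X-100, extracting at 1% and purifying at 0.1%. A split Soret near 370 and 450 nm in either would favor two thiolates, pending mutants in that detergent and electron paramagnetic resonance. Precedent is scant, so I cannot assume Triton wins. The modelers get both spectra, with native coordination marked as unproven.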